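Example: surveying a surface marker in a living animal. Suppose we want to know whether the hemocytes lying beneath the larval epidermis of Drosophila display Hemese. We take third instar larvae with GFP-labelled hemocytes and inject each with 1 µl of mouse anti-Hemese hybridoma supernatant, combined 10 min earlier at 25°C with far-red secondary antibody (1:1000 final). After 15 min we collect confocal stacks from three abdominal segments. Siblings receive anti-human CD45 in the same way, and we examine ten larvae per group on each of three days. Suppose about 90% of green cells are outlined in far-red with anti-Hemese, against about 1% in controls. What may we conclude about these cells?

Let's follow the dye from tube to cell. In the tube, the secondary binds the mouse antibody, and we might worry that these complexes stain different cells. But the primary's binding sites are unchanged. Premixing could cost us signal through aggregation or competition from free primary, yet with 90% stained, plenty of working label evidently survives. Nonspecific stickiness would have to mark most hemocytes, and similarly prepared anti-CD45 complexes mark only 1%.

Once injected, the label mixes with hemolymph. Some leaks out, some may be cleared by nephrocytes, and some could be swallowed by the hemocytes themselves. Could uptake fool us? It would give internal puncta and should appear in the controls too, whereas we see antibody-dependent outlines. Intact antibody cannot cross a living cell's membrane, so those outlines indicate an exposed epitope. Finally, poor access to crowded cells and dimming with depth would only lower our count.

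We may conclude that about nine in ten GFP-labelled subepidermal hemocytes in these segments display Hemese on their surface in the living larva, accessible from the hemolymph within 15 minutes. The remaining tenth need not lack Hemese, since they may simply be dim or shielded.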